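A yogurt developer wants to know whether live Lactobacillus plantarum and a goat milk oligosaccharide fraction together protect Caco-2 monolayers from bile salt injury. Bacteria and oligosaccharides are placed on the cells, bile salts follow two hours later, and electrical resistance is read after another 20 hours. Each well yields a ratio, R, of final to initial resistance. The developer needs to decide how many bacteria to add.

The bacteria have all night to multiply. Their density roughly follows N = min(N₀2^(t/d), K), for inoculum N₀, time t, doubling time d and ceiling K. Oligosaccharides can speed growth, but large inocula reach K regardless, so synergy can vanish above 10⁷ cfu/mL.

Growth alone doesn't guarantee protection, so measure synergy with bile present: S = R_both − R_bacteria − R_oligosaccharides + R_bile-only. Test tenfold steps from 10³ to 10⁸, provisionally expecting 10⁵, then maximize S and repeat to confirm. Neither pH nor unchallenged resistance substitutes, since protective cultures can reach pH 5 and overdosed monolayers can look healthy.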